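In Arabidopsis and maize Ribo-seq, cytosolic ribosomes leave short footprints of about 21–25 nt alongside the familiar long ones, even with cycloheximide in the lysate. The short ones likely come from ribosomes with a vacant A-site. Their share differs between labs: it is usually minor, but about equals that of long footprints in one lab's libraries, so check your own. The usual 27–36 nt gel cut discards them. This probably underestimates occupancy on short upstream open reading frames (uORFs) relative to main ORFs, although that bias is unproven and could be slight.

The concern is that the loss is uneven. Short footprints can be enriched near start codons, over roughly the first 25 codons. In at least one lab's libraries, they also predominate at stop codons and in Arabidopsis 5′ leaders. One unproven explanation for the leader pattern is that short uORFs consist mostly of start, early and stop positions. Alternatively, some leader reads could be fragments protected by other proteins or RNA structure. Ribosomes pause at the stop codons of many conserved-peptide uORFs, so those peaks are at risk. However, at least one such uORF also has an elongation stall with long footprints, which a narrow cut keeps.

By default, collect both sizes when comparing uORFs with main ORFs, and allow for short footprints in other plants too.

1. Excise about 20–38 nt from the monosome fraction. This is a workable recipe for recovering both classes, though it is not known to give better occupancy estimates.
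2. Define the classes by plotting both read ends around stop codons. At the two peak lengths, expect periodic reads with shared 5′ ends, and 3′ ends about 7–12 nt apart. For plots only, normalize each class separately and look for relative enrichment of short reads near start and stop codons. They need not dominate, and a small short-read peak does not mean the library failed.
3. Count short leader reads as uORF occupancy only if they lie within a uORF and are in frame. Apply the same frame filter to both classes and both ORFs, and include start and stop codons.
4. Check the bias in two or three wide-cut replicates, reusing existing libraries if you have them. Using raw counts, calculate each uORF-to-main-ORF ratio from all footprint sizes, and again from 27–36 nt reads alone.

If the ratios shift consistently by enough to affect your conclusion, keep the wide cut and report short, long and combined values. If they barely change, the bias is small under your conditions, so report the ratio with its size window.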